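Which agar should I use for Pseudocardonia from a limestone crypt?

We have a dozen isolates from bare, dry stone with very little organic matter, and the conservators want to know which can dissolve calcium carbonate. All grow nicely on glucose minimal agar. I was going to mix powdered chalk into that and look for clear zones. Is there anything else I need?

Use minimal agar containing 2 g/l CaCO₃ and no added sugar, paired with identical plates containing 5 g/l glucose. In cave Streptomyces, glucose can hide most dissolvers on minimal agar, despite encouraging clearing on dilute nutrient agar. That evidence is narrow and may not extend to Pseudocardonia, but the paired plates will let you check. Spot every isolate on both, incubate for four weeks at 28°C beside uninoculated controls, and score growth and halos separately. Count clearing on either as laboratory capacity, and treat the total as a lower bound.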